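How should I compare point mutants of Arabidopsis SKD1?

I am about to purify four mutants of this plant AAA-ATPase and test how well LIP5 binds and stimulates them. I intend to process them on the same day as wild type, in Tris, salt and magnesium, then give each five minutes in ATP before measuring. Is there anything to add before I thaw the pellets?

Purify every protein twice, wild type included. Halve each pellet before lysis, keeping 1 mM ADP in all buffers for one half, including size exclusion, and adding no nucleotide to the other. Change nothing else.

A shared buffer seems fair, but mutants can differ in how they tolerate going without nucleotide. One may seem unable to bind while another's excessive basal activity stays hidden, and five minutes in ATP need not reset either. ADP alone is no safer as a standard, since it can reduce wild-type yield and binding signal.

Record yields by Bradford, as ADP absorbs UV. Match final ADP across assays, remembering that a twentyfold dilution leaves 50 µM. Report specific activity without LIP5, with saturating LIP5, and their ratio. Measure binding and release with the same ATP in sample and running buffer.

Judge each mutant against identically purified wild type across independent preparations, and report both conditions. Defects common to both are the most convincing. This advice rests on one enzyme, so try a small SKD1 pilot first.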